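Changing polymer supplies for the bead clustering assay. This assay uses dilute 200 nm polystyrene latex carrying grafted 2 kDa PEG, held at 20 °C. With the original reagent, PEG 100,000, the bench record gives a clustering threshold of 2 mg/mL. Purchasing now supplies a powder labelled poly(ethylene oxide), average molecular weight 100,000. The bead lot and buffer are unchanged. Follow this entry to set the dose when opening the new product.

1. Compare chain lengths. Moving from 100 kDa to 2–8 kDa PEG can raise the required mass concentration 40–50-fold on these beads. This powder is the same polymer at the same length, so keep the usual dose range.
2. Test 0, 1, 1.5, 2, 3 and 4 mg/mL final, because lots differ somewhat in their size distributions.
3. Examine by microscopy over one day to two weeks, because long-chain clusters develop slowly and may not settle.
4. Record the lowest concentration that gives clusters, so routine doses can be set above it.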